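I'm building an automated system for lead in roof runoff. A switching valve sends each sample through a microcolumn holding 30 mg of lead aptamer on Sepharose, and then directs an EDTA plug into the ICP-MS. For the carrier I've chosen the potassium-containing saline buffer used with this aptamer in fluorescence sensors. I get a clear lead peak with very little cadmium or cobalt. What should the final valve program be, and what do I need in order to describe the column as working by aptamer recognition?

The usual approach is to adopt the sensor buffer and treat a clean lead peak as proof of recognition, but potassium saline can reject cadmium and cobalt while holding lead on unrelated DNA too. Cutting the salt is no cure, since the backbone and support then retain divalent metals generally. Your carrier has to suppress this background, just as it would in a manual cartridge.

1. Make the carrier 5 mM MgCl₂ (1.02 g/L of the hexahydrate), pH 6.0, and nothing else. Retest any additive, because a mixed buffer can fail even when it contains magnesium.
2. Cool the carrier and samples to 4 °C. Losses from loading and washing warm are unmeasured, so compare all fractions at both temperatures before dropping the chiller.
3. Begin each cycle with 5 mL of carrier to clear the previous EDTA.
4. Inject 1 mL of sample adjusted to match the carrier, verifying its pH after any acidic addition.
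5. Wash with 5 mL. Trimming this to save cycle time costs discrimination.
6. Deliver three 250 µL plugs of room-temperature 1 mM EDTA, pH 6.0, stopping column flow for seven minutes each. Continuous elution needs about 5 mL.
7. Repeat the program on a matching poly-T column. For both, collect the flow-through, wash and eluate, and calculate each metal's recovery as 100 × concentration × fraction volume / mass loaded.

With 30 ng of each metal, aim for about 80% lead recovery on the aptamer, about 10% on poly-T, and under 15% for cadmium, cobalt, nickel and zinc. These are cartridge values, so confirm them at your flow rate and in runoff. You can claim recognition when both the competitors and the control are low. Otherwise, extend the wash or reconsider the carrier.

Finally, increase the lead load until recovery declines to establish your upper limit. Expect any copper from the roof to elute with the lead.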